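Stir micrometre-sized magnetic beads loaded with RNA in pure water, and within minutes you can have particles several times wider. The RNA probably ties them together. A magnetic separator catches these lumps easily, so it looks better than it is. Whenever we mistake a lump for an individual, we risk giving a process credit that it hasn't earned.

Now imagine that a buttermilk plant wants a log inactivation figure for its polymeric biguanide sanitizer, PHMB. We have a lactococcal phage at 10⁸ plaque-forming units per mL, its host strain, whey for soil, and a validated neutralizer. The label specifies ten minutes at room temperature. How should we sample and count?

Ask yourselves what starts a plaque. Any infectious lump will do, however many members it has. Our phages are the beads, and PHMB, as it happens, can make them lump together while still intact. Survivors are undercounted, and this time the sanitizer gets the unearned credit. The neutralizer control is silent, since its phages never encounter active product.

Beads can be sonicated apart, but we have no validated equivalent, so we watch for inconsistency. Take samples at zero, two, ten, twenty and thirty minutes, straight into a 50-fold dilution in neutralizer, and plate successive tenfold dilutions. Do that three times. If counts keep departing from tenfold steps, or titers keep bouncing back beyond the water control's scatter, tell the plant that inactivation cannot be quantified. If all is orderly, report a reduction in plaque-forming units, and reserve the word "kill" until electron microscopy shows broken phages.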